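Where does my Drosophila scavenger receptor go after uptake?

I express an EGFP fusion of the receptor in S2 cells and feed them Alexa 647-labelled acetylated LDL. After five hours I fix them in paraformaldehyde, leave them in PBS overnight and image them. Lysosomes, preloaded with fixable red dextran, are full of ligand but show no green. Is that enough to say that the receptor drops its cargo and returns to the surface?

Not yet, because the receptor could be there with its tag dark. At lysosomal pH, EGFP loses over 90% of its fluorescence, while Alexa 647 keeps shining. You might expect fixation and a night in PBS to cure that, but lysosomal GFP can stay hidden until the membranes are permeabilized.

Fix sister dishes in 4% paraformaldehyde for 15 minutes, including untransfected and no-ligand controls. Give half of them 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image everything in neutral buffer with the same acquisition and display settings, then compare background-subtracted green signal inside the dextran spots.

If saponin brings out green, the tag reached lysosomes and was masked. If it does not, try an anti-receptor antibody and repeat the uptake with lysosomal protease inhibitors, since detergent cannot bring back digested GFP. Until then, write "not detected" and say how the cells were treated.

Evidence for this unmasking is thin, and leftover acidity is an unproven explanation. Your sister dishes will show whether it happens in fly cells.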